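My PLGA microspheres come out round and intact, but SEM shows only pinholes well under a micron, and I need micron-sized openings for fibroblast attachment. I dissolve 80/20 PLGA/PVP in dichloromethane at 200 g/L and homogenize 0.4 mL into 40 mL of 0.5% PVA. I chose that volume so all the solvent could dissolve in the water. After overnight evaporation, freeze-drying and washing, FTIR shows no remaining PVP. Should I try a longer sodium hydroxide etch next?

Raise the polymer solution to 0.8 mL per 40 mL bath, following oil volume = 0.02 × bath volume. You are now at 1% v/v, where this blend gives submicron pores. Pore size peaks around 2–2.5%, somewhat above the 1–1.5% at which dichloromethane saturates water, so keeping all the solvent soluble leaves you short. Measure carefully, because pores shrink or vanish again from about 3%, which is only 1.2 mL for you.

Very fast hardening may trap the PVP in tiny domains, while slow hardening may let it escape, though that explanation is untested. The window itself has only narrow support, so confirm it with batches of 0.6, 0.8, 1.0 and 1.2 mL. Keep the stock, mixing and evaporation identical, and image several washed spheres from each.

Longer etching is unlikely to help your present spheres. Their pores will stay mostly submicron, and five minutes can destroy the cores. If you want wider openings once the volume is right, stay at 2% and move to 70/30 PLGA/PVP.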